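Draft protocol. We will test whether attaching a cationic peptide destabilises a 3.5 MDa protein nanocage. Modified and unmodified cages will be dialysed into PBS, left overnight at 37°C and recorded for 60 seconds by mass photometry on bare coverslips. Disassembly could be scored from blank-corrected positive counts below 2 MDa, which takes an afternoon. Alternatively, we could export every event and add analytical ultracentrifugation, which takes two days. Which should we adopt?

Comments. The modification changes the outside of the particle, and this instrument sees particles only where they meet a surface. If momentary encounters there create false events, two equally intact samples can appear to contain different amounts of small material.

This is the probable explanation for broad low-mass counts from rAAV8 capsids, which subside when heating makes the capsids adhere. Your positive peptide could likewise anchor cages to negatively charged glass. The modified cages would then look cleaner, hiding damage or even suggesting stabilisation. For your cages this remains a suspicion.

Take the second route, because low-mass counts need not be subunits, and buffer alone cannot reveal a background that depends on cages.

1. Plot positive and negative masses for both cage types, before and after incubation.
2. Calculate unbinding/(binding + unbinding) in mirrored cage windows. Values near 0.5 mean reversible contact, and values near zero mean sticking.
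3. Suspect an artifact if both low-mass spreads follow this value. Do not simply subtract one from the other.
4. Run sedimentation velocity on the same samples, and report disassembly only where species slower than intact cages appear.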